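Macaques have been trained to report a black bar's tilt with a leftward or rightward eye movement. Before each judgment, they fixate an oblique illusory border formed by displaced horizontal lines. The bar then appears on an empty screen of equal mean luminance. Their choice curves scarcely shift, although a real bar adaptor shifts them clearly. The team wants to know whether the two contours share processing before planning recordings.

**How can such data arise?**

The mechanisms might be separate, but shared mechanisms could also give this pattern. Aftereffects shrink when adaptor and test have different backgrounds, and here the lines vanish at test. Neither equating luminance nor normalizing by the real-bar effect removes that difference.

**What should the monkeys see instead?**

Show the bar over the same horizontal lines, now unbroken and placed midway between their adapting positions. Add a version with a ragged clearing around the bar to control for intersections. Use the empty screen and scattered short vertical lines as mismatches, equating mean luminance and, between the short-line displays, total line length.

**Which analysis would reveal hidden transfer?**

Counterbalance blocks and fit P(clockwise) = 1/(1 + exp(−a(x − b))) against bar angle x. Calculate adapted minus unadapted b separately for each background. Larger shifts among matching lines, without a lower slope a, suggest that the empty screen concealed transfer. The supporting evidence is slim, so establish the difference within each animal before relying on it.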